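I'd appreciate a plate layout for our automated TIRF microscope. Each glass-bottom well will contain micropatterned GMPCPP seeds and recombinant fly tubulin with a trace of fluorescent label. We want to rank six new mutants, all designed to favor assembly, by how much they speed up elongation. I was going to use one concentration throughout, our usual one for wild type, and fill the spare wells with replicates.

Give those spare wells to dilutions. At a single wild-type concentration, an active mutant that assembles readily may produce no usable seeded growth and wrongly land at the bottom of your ranking.

On plate one, give each pure mutant a row descending from your usual concentration to about a tenth of it, and include a wild-type row.

On plate two, replicate several concentrations within each protein's working range. Rank at a shared concentration if one exists. Where ranges do not overlap, compare fitted slopes of elongation rate against concentration.

Reserve plate three for mutants that grow nowhere, and mix each 1:1 with wild type. That succeeds with yeast α-V410A, though for your mutants it would be an experiment in itself. Choose totals whose wild-type half is too dilute to grow, and include pure wild type at both the full and half totals. Accept a mixture if it grows while its half-total control does not.

Rank the pure mutants together, and put the mixtures in a separate table under their actual composition.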